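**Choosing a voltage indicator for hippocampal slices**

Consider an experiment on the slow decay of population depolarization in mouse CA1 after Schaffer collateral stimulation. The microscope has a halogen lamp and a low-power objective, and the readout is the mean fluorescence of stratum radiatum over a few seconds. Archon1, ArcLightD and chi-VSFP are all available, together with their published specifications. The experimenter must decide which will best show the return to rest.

Most people would pick Archon1 for its published photostability. However, performance in laser-lit single cells does not predict drift in lamp-lit tissue, where Archon1 is weakly excited and background fluorescence enters the average. It can be both the dimmest and the fastest fading. Allow for several percent loss in three seconds, against roughly one or two for the others.

These expectations rest on little evidence, so rank the candidates on your own microscope. Record unstimulated sweeps at the experimental illumination and duration, and compare 100 × (F_start − F_end) / F_start before filtering, reporting brightness and absolute loss too.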